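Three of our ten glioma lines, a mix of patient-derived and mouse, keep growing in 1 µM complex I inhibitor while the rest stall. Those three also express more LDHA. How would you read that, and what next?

First check whether those three are the mouse lines, because 1 µM may not block their complex I. Mouse cells can need roughly 5 µM IACS-010759 or 20 µM BAY 87-2243, though this varies by line and may not be down to species alone. If they are fully blocked, my working hypothesis would be enough glycolytic capacity to maintain ATP and NAD+ without complex I. LDHA may only mark that state, perhaps through HIF or MYC activity, and three lines make a thin correlation.

1. Confirm target engagement in each line. Measure oxygen consumption from 1 nM to at least 20 µM, solubility permitting, with rotenone plus antimycin A as the floor. Choose the lowest dose that abolishes maximal (FCCP-stimulated) respiration, since basal respiration can disappear before blockade is complete. Continued respiration at 1 µM suggests species differences or drug efflux.

2. Repeat growth at those doses in matched medium, with and without 1 mM pyruvate, which can itself confer resistance. Count cells and correct for doubling time, since ATP and tetrazolium readouts can mislead here. If you raise the dose, check specificity: it should spare an isogenic NDUFS3 knockout grown with pyruvate and uridine.

3. Test glycolytic dependence. Measure lactate secretion per cell, then replace glucose with 10 mM galactose. Lines relying on glycolysis should become sensitive.

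4. Test LDHA directly. Knock it out with two guides, rescue with guide-resistant cDNA, and overexpress it in a sensitive line. LDHB can compensate, so use a dual inhibitor such as GNE-140 if knockout does little.

If respiration is blocked and LDH loss sensitises them, you have a good mechanistic case. Otherwise, look at aspartate supply. Also check the sensitive lines for ENO1 deletion or IDH1 mutation, which could explain the split from the other side.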